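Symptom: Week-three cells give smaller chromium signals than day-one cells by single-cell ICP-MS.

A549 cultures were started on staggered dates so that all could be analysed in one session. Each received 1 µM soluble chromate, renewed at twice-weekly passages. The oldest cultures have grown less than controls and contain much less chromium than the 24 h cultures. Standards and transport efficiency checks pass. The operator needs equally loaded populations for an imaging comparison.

Explanation: The low reading may be correct. With repeated passage, A549 chromium can stabilise at roughly a third of the 24 h level, even with redosing and poor growth. Expecting a rise assumes constant uptake per cell. The reason for the lower level is unsettled.

Remedy: Take the measured chronic level as the target and lower the acute dose.

1. Confirm a plateau with two weekly measurements at fixed density, medium volume and time since dosing.
2. Divide mean chromium per cell by mean cell volume, then subtract untreated background. Check against a bulk digest if signals approach the detection limit.
3. Multiply the acute test dose by the ratio of chronic to acute burden. Here, expect roughly 0.35 µM.
4. Run 24 h doses from 0.1 to 1 µM at the chronic cultures' density and interpolate. The one-third figure has limited support, and equalising density may reduce the difference.
5. Recheck sister cultures at final harvest. Compare cells one day after feeding with cells just before refeeding, and measure spent medium to detect depletion.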